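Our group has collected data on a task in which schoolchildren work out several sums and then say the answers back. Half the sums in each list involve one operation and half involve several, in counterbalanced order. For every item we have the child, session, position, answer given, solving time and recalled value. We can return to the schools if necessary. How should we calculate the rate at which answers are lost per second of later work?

The most important thing is to allow for the sum each answer came from. Expect poorer recall after several operations, even though those operations finish before retention begins. Because your lists are always half long, answers with lots of work after them come disproportionately from short sums. A simple rate will therefore be too small and could have the wrong sign. Counterbalancing position does not prevent this.

First, do go back to the schools. Decide each sum's length independently, so that lists contain differing numbers of long sums. At present, knowing an item's length and what follows it fixes how many long sums preceded it, so those three influences cannot all be estimated. Spread the orders evenly over sessions, as retesting can raise scores substantially.

Second, use the child's stated answer as the recall target. This keeps arithmetic slips out of your forgetting rate.

Third, make a table of recall by position, own length and number of long sums afterward. Read delay effects only across cells with identical position and own length, and leave out comparisons with no such partner.

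Fourth, fit logit(P) = child intercept + position + session + b × L + d × T. P is the probability of correct recall, position is categorical, L is 1 when the answer's own sum was long and 0 otherwise, and T is the seconds spent solving later sums. Your rate is d, in log odds per second. Report b beside it, since there is too little evidence to borrow its size from elsewhere.

Fifth, run the model again without L. If d becomes less negative or positive, that points to hidden forgetting. Also see whether wrong recalls match running totals more often than equally near numbers, which would support one possible, unconfirmed cause.

Finally, look at each position and session before quoting one rate, and explain that it includes interference as well as elapsed time.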